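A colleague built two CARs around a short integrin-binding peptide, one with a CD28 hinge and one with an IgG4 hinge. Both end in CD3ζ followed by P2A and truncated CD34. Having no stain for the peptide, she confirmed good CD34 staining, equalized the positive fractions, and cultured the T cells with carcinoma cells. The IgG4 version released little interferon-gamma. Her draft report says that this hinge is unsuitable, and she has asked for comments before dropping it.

Run an anti-CD3ζ western blot on both final constructs before normalizing or rejecting either hinge. CD34 demonstrates transduction, but a shared transcript does not guarantee that both proteins accumulate. One construct can yield plenty of marker and almost no CAR while its close relative expresses both. How often this happens, and why, is unknown, so check each one.

1. Around day five after transduction, measure CD34 by flow cytometry. Wash and lyse about five million cells per construct, plus untransduced cells from the same donor. Include a known expressing CAR and marker-free versions if available.
2. Load equal protein on a reducing gel. Probe for the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL antibody. Detect GAPDH using a different antibody species and fluorescence channel, since small CARs can run near it.
3. Look for endogenous CD3ζ near 16 kDa in every lane. The CAR is a heavier band absent from untransduced cells, at about 0.11 kDa per residue plus glycosylation. A much heavier band may be an uncleaved CAR-CD34 fusion.
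4. From unsaturated bands, calculate (CAR signal ÷ GAPDH signal) ÷ CD34-positive fraction. This roughly compares expression per transduced cell and has no validated cutoff.

The result decides what the report can say. If expression is comparable, equalize the CD34-positive fractions with untransduced cells and base effector-to-target ratios on CD34-positive counts. If it differs substantially, describe the comparison as confounded.

If the IgG4 CAR is faint or missing despite good CD34 and endogenous CD3ζ, report an expression failure. Extra cells will not make the test fair. Sequence the plasmid and try the CAR without the marker cassette. Should expression and function return, compare both hinges in that format, or move both to another shared format and verify again.

Finally, the blot measures total protein and cannot establish surface display. A validated direct surface stain would answer that question and usually replace the blot.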